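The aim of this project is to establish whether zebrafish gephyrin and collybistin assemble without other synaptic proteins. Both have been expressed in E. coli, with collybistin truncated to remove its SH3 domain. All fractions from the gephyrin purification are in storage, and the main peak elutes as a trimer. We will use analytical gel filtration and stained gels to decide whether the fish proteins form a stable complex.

The analysis will cross two gephyrin pools with the presence or absence of lipid. Testing only trimers in buffer could suggest a false species difference, because even mammalian trimers fail to retain SH3-lacking collybistin on a column. Assembly probably requires E-domain dimerization, which trimers suppress.

1. We will pool any higher oligomers, near 1.2 MDa, separately from trimers.
2. Each pool will receive collybistin, with or without Folch fraction I brain lipids dissolved in 1% dodecyl maltoside (DDM). Proteins and lipid will be about 17 µM each.
3. After 30 minutes on ice and centrifugation, samples will run on Superose 6 in reducing Tris buffer, pH 7.5, with 150 mM NaCl, plus 0.01% DDM for micelle samples.
4. We will compare void peaks with those of each protein alone in matching micelles, and confirm both proteins on gels.

If the mammalian behavior carries over, either higher oligomers or lipid will permit assembly, and their combination will give the most. That is an assumption for zebrafish, which these four conditions will test.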